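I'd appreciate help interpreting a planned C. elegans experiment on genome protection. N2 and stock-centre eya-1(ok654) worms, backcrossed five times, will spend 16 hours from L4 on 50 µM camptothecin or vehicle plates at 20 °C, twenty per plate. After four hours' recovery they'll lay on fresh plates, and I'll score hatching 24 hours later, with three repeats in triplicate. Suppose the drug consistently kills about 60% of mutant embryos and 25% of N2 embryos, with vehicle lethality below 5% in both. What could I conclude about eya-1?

Your worms enter the drug as L4s and spend the next 16 hours maturing and making oocytes while camptothecin traps topoisomerase I on their DNA. Once they move to clean plates, those complexes reverse quickly, so I wondered whether the four-hour wait would let the injury disappear. However, complexes already converted into breaks need repair, and the oocytes used next were in the germline throughout exposure. The wait mainly clears older embryos from the uterus. Your 25% lethality in N2 shows that the effect persists into the laying window.

The mutant might also develop more slowly, so that you sample slightly different germ cells or count late hatchers as dead. Laid eggs normally hatch within roughly 12 hours at 20 °C, leaving a generous margin, and the low vehicle lethality argues against any general hatching problem. A small staging difference is unlikely to explain a 35-point gap, though matching L4s by vulval shape and rechecking eggs the next day is easy.

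Finally, five backcrosses remove most unlinked mutations but can leave closely linked ones. The deletion remains the likeliest cause, and rescue or a second allele would secure that assignment.

You could conclude that the eya-1 mutant is hypersensitive to camptothecin, supporting a role for eya-1 in protecting the germline or early embryo from this kind of DNA damage. Hatching alone wouldn't show that EYA-1 acts directly in repair, since altered checkpoints, removal of damaged germ cells or drug uptake could also change survival.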